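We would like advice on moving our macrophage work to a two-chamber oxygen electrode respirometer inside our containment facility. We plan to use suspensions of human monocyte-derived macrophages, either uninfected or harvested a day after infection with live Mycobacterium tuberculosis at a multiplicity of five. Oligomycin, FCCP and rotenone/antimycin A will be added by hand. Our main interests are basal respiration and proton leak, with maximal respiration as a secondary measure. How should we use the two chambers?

The natural arrangement is infected cells in one chamber and uninfected cells in the other, with every addition made to both and each final rate subtracted as background. That will mislead you. In macrophages infected like yours, prior FCCP inflates oxygen consumption after rotenone/antimycin A, so the subtraction underestimates basal respiration and leak, even to negative values. The surplus oxygen might go to NADPH oxidase, another host oxidase or the bacteria.

Use the second chamber to obtain a background without FCCP.

1. Split one suspension equally between the chambers. Run infected and uninfected cells as separate pairs, because heavy infection increases non-mitochondrial consumption even when no FCCP is added.

2. Record a stable baseline in both chambers, and express all rates per million cells.

3. Add oligomycin to both and record the new plateau. Confirm that your inhibitor doses give full inhibition at your cell density.

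4. Titrate FCCP into the first chamber until the rate peaks. Give the second chamber equal volumes of vehicle at the same times.

5. Add rotenone/antimycin A to both and record their final rates. The vehicle chamber's final rate is the background for that suspension.

6. In the vehicle chamber, subtract this background from baseline for basal respiration, and from the oligomycin plateau for proton leak. The difference between baseline and that plateau is ATP-linked respiration, which stands as measured.

7. Work out maximal respiration twice, subtracting each chamber's final rate in turn from the FCCP peak. Either rate could misrepresent the background at the peak. Present both results and say whether the choice alters your conclusion.

8. Wash the chambers and stoppers thoroughly between runs so that FCCP and the inhibitors do not carry over.

Schedule two paired runs per donor, one infected and one uninfected, and take basal respiration and leak from the chamber that never received FCCP.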